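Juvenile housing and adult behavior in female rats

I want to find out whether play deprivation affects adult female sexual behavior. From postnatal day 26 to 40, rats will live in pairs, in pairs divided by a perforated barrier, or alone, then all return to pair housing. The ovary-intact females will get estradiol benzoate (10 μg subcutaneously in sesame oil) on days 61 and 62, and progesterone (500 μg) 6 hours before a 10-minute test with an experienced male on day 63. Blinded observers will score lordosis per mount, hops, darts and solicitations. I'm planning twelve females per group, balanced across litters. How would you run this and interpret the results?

Intact females will start at different cycle stages, but two days of estradiol at this dose followed by progesterone should make nearly all of them receptive. Every group gets the same priming, so remaining cycle differences should mainly add scatter, and ovariectomy is unnecessary. Expect high lordosis quotients, with more room for differences in hops, darts and solicitations.

Test in the dark phase under dim red light, counterbalancing males and test order. Analyze lordosis as responses out of mounts and the other behaviors as counts, accounting for litter and cage, since twelve paired females represent only six cages.

If both barrier-housed and isolated females differ from paired females, that implicates the loss of physical interaction, of which play is a major part at this age. If only isolated females differ, broader social deprivation is the better explanation. Similar scores would argue against a large effect under hormone priming.

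Run it as planned, with paired versus barrier-housed females as your main test of whether losing juvenile play and contact changes hormone-primed sexual behavior.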